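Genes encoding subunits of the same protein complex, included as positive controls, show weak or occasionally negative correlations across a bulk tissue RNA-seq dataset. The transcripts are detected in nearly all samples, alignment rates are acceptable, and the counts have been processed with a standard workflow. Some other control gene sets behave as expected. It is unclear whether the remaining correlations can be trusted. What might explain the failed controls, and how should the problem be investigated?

Most likely, these genes vary too little for correlation to show. Many complexes are balanced through protein assembly and degradation, so their transcripts need not track each other. Compare their abundance and variance with the successful controls, since detectable genes can still be dominated by counting noise.

Next, inspect scatterplots coloured by batch, RNA quality and cell type markers. Negative correlations can reflect outliers, alternative subunits used by different cell types, or overcorrection, so compare results before and after adjustment. For subunits with close paralogues or pseudogenes, check multimapping and requantify with Salmon.

Also plot each normalised gene against log library size. Many genes do not scale proportionally with it, leaving trends that hide correlations when opposed and inflate them when shared. If present, regress it out per gene, unless it tracks your biology.

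Finally, test the same pairs in matching GTEx tissue or another independent cohort. If they fail there too, replace the controls. If they succeed, revisit your processing. Meanwhile, your working controls justify cautious trust in well expressed, variable genes that show no library size trend.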